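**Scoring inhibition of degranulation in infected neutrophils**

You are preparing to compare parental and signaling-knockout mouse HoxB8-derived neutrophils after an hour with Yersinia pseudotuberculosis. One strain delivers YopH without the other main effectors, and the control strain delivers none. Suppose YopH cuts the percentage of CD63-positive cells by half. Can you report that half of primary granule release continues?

That reading is unsafe, because this much CD63 can remain when YopH blocks myeloperoxidase (MPO) release.

**What to do**

1. Spin down each sample, assay MPO in its supernatant and stain its pellet for CD63.
2. Include uninfected samples of every line. Several signaling knockouts start with less surface CD63 yet keep their fold rise.
3. Subtract each line's baseline, then express the YopH increase as a fraction of the control-strain increase for both readouts.
4. Complete three independent experiments.

**Why would CD63 stay up without MPO release?**

The cause is unsettled. CD63 also rides on other vesicles, which may still reach the surface. Alternatively, some release could escape detection, since MPO only about doubles on stimulation while CD63 intensity climbs roughly fivefold. The mismatch also depends on comparing separate assays with different numbers of bacteria per cell, a difference that step 1 removes.

**Decision**

Report partial release if both readouts show it. If they conflict beyond noise, add an elastase assay and let the cargo determine your claim.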